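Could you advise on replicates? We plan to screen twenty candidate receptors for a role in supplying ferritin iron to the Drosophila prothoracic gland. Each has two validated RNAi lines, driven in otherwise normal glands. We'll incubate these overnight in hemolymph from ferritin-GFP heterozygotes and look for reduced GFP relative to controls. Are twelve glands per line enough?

Off-target effects are reasonably covered by your paired lines. But your sample size depends on a baseline that counts transport particles, and very capacious particles can feed a tissue while barely registering.

Ferritin-GFP can be undetectable even in normal glands, possibly because it has about a thousandth of tagged transferrin's label per iron atom, or because GFP hinders binding. With blank controls, no number of replicates will reveal a decrease, and you could discard the true receptor.

Screen for loss of rescue instead. Use gland-specific AGBE knockdown, which leaves glands iron-starved with trafficking intact. Culture them with hemolymph for 24–48 hours, and look for falls in red heme-precursor fluorescence and Alas transcript relative to medium alone. First establish that rescue needs iron-fed donors, survives validated transferrin-1 knockdown in those donors, and isn't reproduced by ferric ammonium citrate. Then set replicate numbers from that pilot's Alas variance, and test your candidates in the AGBE background with transferrin-depleted hemolymph.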